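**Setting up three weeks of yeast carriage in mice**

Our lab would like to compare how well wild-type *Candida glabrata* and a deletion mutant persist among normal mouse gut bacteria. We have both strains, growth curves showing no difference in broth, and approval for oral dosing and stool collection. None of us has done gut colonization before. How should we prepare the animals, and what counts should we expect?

**Best answer:** Start with a wild-type pilot on plain water. Antibiotics are tempting because they raise counts, but even one drug disturbs bacterial competitors and could conceal your mutant's defect.

Untreated mice can hold about 10³ CFU/g in the cecum for three weeks, so expecting 10⁵ would make success look like failure. However, that persistence is documented at only one facility. In other hands, similar doses can become undetectable in 2–6 days, and nobody knows why. Check your own mice as follows.

1. Spread acclimated, eight-week-old female C57BL/6J mice across several filter-top cages. Give standard chow and plain water from arrival, with no antibiotics or immunosuppression.
2. Gavage 10⁸ cells once on day 0. Give separately housed controls buffered saline.
3. Collect each animal's stool on days 1, 3, 7, 10, 14, 17 and 21. Look for a late plateau, since early colonies may be inoculum passing through.
4. Weigh and homogenize the samples, then plate on chromogenic Candida agar, including undiluted material. Plate the cecum on day 21.
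5. Calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × grams of sample). With 50 mg in 1 mL and 0.1 mL plated, the one-colony detection limit is 200 CFU/g. Expect only about five colonies at 10³ CFU/g, so use less buffer or extra plates.
6. Report both log CFU/g and the fraction of mice positive, because a defect may show up as clearance.

Move on to the mutant if most mice plateau and are positive on day 21 while controls remain negative. Otherwise, check inoculum viability and your detection limit, bearing in mind that the loss may be real. Consider ampicillin at 1 mg/mL in the water only for real clearance or a need for high burdens, and accept that the microbiota will then be altered.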